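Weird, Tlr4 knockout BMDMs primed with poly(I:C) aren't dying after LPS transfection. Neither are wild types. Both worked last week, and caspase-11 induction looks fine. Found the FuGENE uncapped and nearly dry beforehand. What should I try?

Replace the FuGENE first. It is supplied in ethanol, so a nearly dry vial can't be trusted, and failure in both genotypes with normal caspase-11 induction fits LPS never reaching the cytosol. Don't try to reconstitute it.

1. Repeat with a fresh or borrowed vial, keeping last week's LPS and conditions. Typical final amounts are 2 µg/mL ultrapure LPS and 0.25% FuGENE HD in Opti-MEM. Warm the reagent to room temperature, pipette it directly into the medium, and allow 15 minutes for complexes to form.
2. On the same plate, test a fresh, well-vortexed LPS aliquot. If only that works, discard the old one.
3. Include LPS alone, FuGENE alone and a detergent lysis control, then read LDH at your usual time or around 16 hours. A weak lysis signal means the assay reagents need replacing. Look for ballooning cells too.
4. If the cells still survive, electroporate the LPS or deliver O111:B4 LPS with cholera toxin B at about 20 µg/mL. Killing by either route puts the fault in transfection, while no killing calls for a fresh BMDM preparation.

A five-minute spin at about 500 × g after adding complexes helps delivery. Store the new vial tightly capped at 4 °C.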